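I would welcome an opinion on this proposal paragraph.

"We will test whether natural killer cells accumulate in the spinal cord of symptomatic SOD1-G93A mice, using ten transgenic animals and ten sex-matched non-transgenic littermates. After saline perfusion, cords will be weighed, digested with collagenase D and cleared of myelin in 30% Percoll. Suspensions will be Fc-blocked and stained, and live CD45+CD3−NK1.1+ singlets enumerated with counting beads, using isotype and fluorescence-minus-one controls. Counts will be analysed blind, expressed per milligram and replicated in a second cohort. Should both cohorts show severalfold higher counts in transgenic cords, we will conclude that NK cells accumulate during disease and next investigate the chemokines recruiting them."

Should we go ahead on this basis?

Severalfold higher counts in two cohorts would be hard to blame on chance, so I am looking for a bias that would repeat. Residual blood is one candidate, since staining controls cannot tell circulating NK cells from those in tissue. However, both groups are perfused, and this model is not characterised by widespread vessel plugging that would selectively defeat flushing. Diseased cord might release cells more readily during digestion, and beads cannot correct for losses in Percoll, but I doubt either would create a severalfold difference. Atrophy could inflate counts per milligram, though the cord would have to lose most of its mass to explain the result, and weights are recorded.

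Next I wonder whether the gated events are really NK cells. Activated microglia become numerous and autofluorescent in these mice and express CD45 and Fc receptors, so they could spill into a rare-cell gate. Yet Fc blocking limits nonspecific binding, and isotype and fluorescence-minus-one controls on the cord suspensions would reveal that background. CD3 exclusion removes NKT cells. But does anything independently establish the lineage of what remains? Microglia and macrophages are CD45+CD3− too, so everything depends on their lacking NK1.1, which the panel never tests.

Reasoning takes me only that far. What has been found experimentally in this model, though the evidence is still thin, is that both can become NK1.1-positive in symptomatic cord, apparently through real expression, since microglia also upregulate its transcript. That signal would pass Fc blocking and isotype controls, and could produce a replicated rise without extra NK cells. Laboratories' findings are mixed, so it needs checking in your animals.

I would revise the panel before going ahead. Add CX3CR1 and F4/80 to identify and exclude myeloid events, and confirm the remaining cells with NKp46. Move on to recruitment only if that population still increases.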